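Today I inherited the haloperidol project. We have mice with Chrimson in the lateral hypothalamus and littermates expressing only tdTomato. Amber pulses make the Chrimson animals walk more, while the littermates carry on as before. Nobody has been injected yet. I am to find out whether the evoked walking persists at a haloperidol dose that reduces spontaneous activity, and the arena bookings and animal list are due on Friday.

I need the littermates on that list. Their indifference to amber light was established without haloperidol, and a drug can change the response to light itself. I cannot assume it happens here, but if it does, a blocked effect could look intact. Light-off periods would never show me that.

Both groups will therefore get drug and vehicle, counterbalanced with washout, under identical illumination. I will score light-on minus baseline distance per minute. The evoked walking counts as persisting only if drugged Chrimson mice gain reliably more than drugged littermates, judged by the difference's confidence interval.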